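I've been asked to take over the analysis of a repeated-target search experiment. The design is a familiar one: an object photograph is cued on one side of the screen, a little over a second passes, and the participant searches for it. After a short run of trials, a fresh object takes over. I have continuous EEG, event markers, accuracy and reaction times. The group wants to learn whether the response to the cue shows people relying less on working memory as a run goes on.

What would a smaller response actually look like here? With simple shapes, I'd expect a falling late positive component (LPC). Object photographs tend to produce a mostly negative waveform, ending in something like a frontocentral slow wave. When that gets smaller, the numbers go up. If I labelled the column "LPC", I could end up claiming heavier load in people who are improving. If I exported only parietal channels, I might find nothing.

So identification comes first. I'll use the mean of the mastoids as reference and 200 ms before the cue as baseline, pooling sides but never different kinds of stimuli. With repetitions collapsed, I'll look at Fz, Cz and Pz individually and at the distribution over 475–700 ms. A centroparietal positivity would justify the LPC name, and a lasting frontocentral negativity would favour the slow wave. The map matters because referencing can change the sign.

For the slow wave, I want each participant's average Cz voltage in that interval, per repetition, with its sign retained. Positive peaks would measure the wrong thing, and rectifying would discard direction.

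Two earlier negativities need their own columns: the N2 for novelty (Cz, 200–250 ms) and the N400 for semantic familiarity (350–450 ms, electrodes picked from the collapsed map).

Next comes a Greenhouse–Geisser-corrected ANOVA across repetitions, with the first two unmerged and later ones grouped if needed. My contrast is the later mean minus the first presentation, so anything above zero signifies shrinkage. Should it share the N400's repetition profile and topography, I'll flag possible carry-over of familiarity.

The slow-wave interpretation rests on little evidence, and why photographs differ is uncertain. Before claiming anything about memory, I'll look for better performance and declining contralateral delay activity (contralateral minus ipsilateral, PO7/8 and P7/8, 300–1000 ms). Starting at 300 ms keeps out the N2pc, which grows once an object repeats. I won't use the frontal P170 as confirmation of long-term storage, since it may not change at all.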